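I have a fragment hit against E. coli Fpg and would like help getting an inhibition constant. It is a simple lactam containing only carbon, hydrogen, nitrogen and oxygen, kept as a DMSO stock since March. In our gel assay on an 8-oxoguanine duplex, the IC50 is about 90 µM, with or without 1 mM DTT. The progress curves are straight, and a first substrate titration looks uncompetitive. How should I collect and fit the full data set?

Ordinary steady-state kinetics will do. An uncompetitive pattern with Fpg needs extra care when the compound is a thione, because it can form a disulfide in DMSO that irreversibly oxidises the zinc finger, even with DTT present. Your lactam has no sulfur, so it cannot form that species, however old the stock is. You have no reason to start with zinc release measurements or a comparison of reductants.

1. Measure Km in your assay buffer. Keep the enzyme well below the substrate concentration, and use the same final DMSO percentage in every tube.
2. Choose six substrate concentrations from about 0.25 to 8 times Km. Cross them with 0, 25, 50, 100, 200 and 400 µM lactam, checking that the highest dose stays dissolved.
3. Quench at least four time points per reaction, keeping cleavage below about 10%. Subtract the background from a lane without enzyme and take the slope as the initial rate.
4. Repeat the grid on three days with independent dilutions.
5. Fit all the untransformed rates to v = Vmax[S]/(Km(1 + [I]/Kic) + [S](1 + [I]/Kiu)). Here Kic describes binding to free enzyme, and Kiu describes binding to the enzyme-substrate complex.
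6. Refit without the [I]/Kic term, which gives the uncompetitive model. Compare the two fits by their residuals and an F test, and keep the simpler one unless the extra term clearly helps.
7. Finish with the routine reversibility check. Incubate concentrated enzyme with ten times the IC50, solubility permitting, and dilute a hundredfold into substrate. A rapidly reversible inhibitor should leave about 90% of the activity of a matched solvent control.

Give most attention to the substrate range, because the models are hard to distinguish without points on both sides of Km. Report the chosen model and its constants with confidence intervals.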